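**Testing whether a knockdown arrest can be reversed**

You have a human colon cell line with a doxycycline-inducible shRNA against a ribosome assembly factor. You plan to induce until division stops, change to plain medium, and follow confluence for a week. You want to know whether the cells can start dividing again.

Most people would induce at their usual 1 µg/ml, rinse, and read a flat curve as permanent arrest. But a flat curve cannot tell cells that are unable to recover from cells whose knockdown is continuing.

Routine doses can also far exceed the need. In one bloodstream *Trypanosoma brucei* line, RNAi against the VSG coat arrests growth fully at 0.3 ng/ml doxycycline, and cultures washed after 12 hours regrow from a small minority of cells. Human cells may need much more, and lowering the dose is no guarantee of better recovery.

Set up threefold steps from 0.03 ng/ml to your usual dose, plus an uninduced control. At the end of the pulse, wash half the wells at each dose. Follow growth and target mRNA in both sets all week, since an early lag settles nothing. Reinduce any regrowth to check for resistance.

Work at the lowest dose that keeps the unwashed wells fully arrested, and score an arrest as lasting only if the mRNA has returned in the washed wells.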